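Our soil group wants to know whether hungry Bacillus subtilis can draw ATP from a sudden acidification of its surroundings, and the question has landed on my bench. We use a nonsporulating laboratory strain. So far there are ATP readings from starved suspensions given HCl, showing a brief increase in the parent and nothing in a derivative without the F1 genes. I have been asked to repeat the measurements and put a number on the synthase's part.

More replicates of the same pair would leave my main doubt untouched. A starved strain without F1 may be poor at substrate-level ATP production too, in which case its silence says little about the parent. And a strain without FO can be metabolically fit yet still gain ATP after acid. The evidence for this is narrow and may not carry over to Bacillus, so I need a direct test of each mutant.

1. I'll obtain an FO deletion, confirm both genotypes, and grow the three strains at the same pH and aeration.
2. I'll try three hours of starvation at 30 °C in 100 mM potassium phosphate, pH 6.9, plus 2 mM magnesium sulfate. If the cells start lysing, I'll adjust conditions for all strains together.
3. After moving them into 10 mM phosphate, I'll take three aliquots per batch. One gets HCl titrated for a 3.5-unit drop, one gets a mock addition, and one gets glucose to 5 mM. That last aliquot is the one I cannot skip. Colonies on a plate would only show that cells recover when fed, whereas I need to know that they can make ATP at the moment of the assay.
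4. I'll tabulate absolute ATP per biomass next to fold changes, since starting pools may differ. My response, R, is the change since time zero minus the corresponding mock change.
5. I'll look at glucose before acid. A mutant well below the parent cannot serve as my blank. Respiration may boost the parent's response in this species, so both could fail, and then I will give no number.
6. If one passes, R(parent) − R(mutant) after acid is my provisional estimate. Whatever rise it retains gets reported as unexplained.
7. I'll also measure ATP hydrolysis in washed membranes, including parent membranes after 30 minutes with 100 µM DCCD. Activity in the FO deletion would suggest surviving F1 without proving that it makes ATP.

Even a clean result will describe starved suspensions only, and I should tell the group that it won't settle how growing cells make their ATP in soil.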